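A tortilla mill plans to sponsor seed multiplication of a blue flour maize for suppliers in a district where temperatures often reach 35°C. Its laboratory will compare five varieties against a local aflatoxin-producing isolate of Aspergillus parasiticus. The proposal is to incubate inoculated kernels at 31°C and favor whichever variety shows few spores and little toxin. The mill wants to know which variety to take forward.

Question 1. What could a quick verdict from this assay get wrong?

It could credit a variety with resistance that fails in the district's heat. Maize with little aflatoxin at 31°C can contain as much as a susceptible landrace at 35°C, even though sporulation remains low. This happens in one Tabloncillo accession with one A. flavus isolate. Whether blue maize and A. parasiticus behave likewise is unknown, so the mill should find out directly.

Question 2. How should the laboratory proceed?

It should test at both 31°C and 35°C. Sound, living kernels of the five varieties and a susceptible check are brought to 25% moisture and inoculated at about 350,000 spores per gram. Three 10 g flasks of each are held at each temperature for five days. Aflatoxin is then measured in all of them, since spore counts would miss the failure. Because these conditions come from work with A. flavus, the check must prove high at both temperatures before low values are trusted.

Finalists also get a separate 31°C test, comparing intact kernels with kernels cut over the embryo, about 1 mm deep and 2 mm long. This can uncover a weakness that whole kernels hide, though it may or may not reflect damage during handling.

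Question 3. Why does resistance fail in the heat, and must the mill know before choosing?

The cause is unresolved. It is not simply that the fungus makes more toxin when warmer, because in autoclaved kernels of the affected accession, toxin falls slightly at 35°C. Heat might weaken the living kernel's defenses, or it might ease fungal entry. The screen is useful in either case. The mill should pass over any variety whose toxin rises far above its 31°C level toward the check's, and take forward one whose intact kernels stay low at 35°C while the check stays high.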